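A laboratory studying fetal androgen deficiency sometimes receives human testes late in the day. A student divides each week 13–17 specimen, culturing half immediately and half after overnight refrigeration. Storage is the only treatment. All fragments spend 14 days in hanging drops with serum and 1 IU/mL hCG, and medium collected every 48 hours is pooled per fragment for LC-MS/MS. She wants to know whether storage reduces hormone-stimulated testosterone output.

Human fetal testis makes testosterone without added hCG, and supplying the hormone can hide a partial block of steroid synthesis.

**Question 1. When does that argue against putting hCG in every drop, and does it here?**

It matters when an inhibitor such as 1 µM ketoconazole is meant to create androgen deficiency. Stimulation may restore enough production that the treated tissue never becomes deficient, so hCG then belongs in a separate arm. This student uses no inhibitor, and stimulated output is exactly what she wants to measure. Giving both groups the same hCG concentration is correct, and removing it would answer a different question.

**Question 2. How should she analyse her samples?**

She should first confirm that the testosterone readings lie within the assay's calibrated range, diluting and rerunning any that are too high. Next, she should average the fresh fragments and the stored fragments separately for each fetus. The percentage loss is 100 × (1 − stored mean/fresh mean). She should then apply a paired test across fetuses and give a confidence interval. Androstenedione can be handled identically, while cord histology and cleaved PARP staining help show whether any loss accompanies damage.

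**Question 3. What may she conclude, and what would need another check?**

A consistent decrease means that refrigeration reduces cumulative output under hCG stimulation. A narrow interval around zero supports overnight storage for this endpoint, although pooling could conceal a brief early dip. She can accept either reading without redesigning the cultures. Neither establishes that the same medium would suit a later ketoconazole experiment. Evidence for masking is limited and laboratories disagree, so before that work she should compare vehicle with ketoconazole in both the presence and absence of hCG.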